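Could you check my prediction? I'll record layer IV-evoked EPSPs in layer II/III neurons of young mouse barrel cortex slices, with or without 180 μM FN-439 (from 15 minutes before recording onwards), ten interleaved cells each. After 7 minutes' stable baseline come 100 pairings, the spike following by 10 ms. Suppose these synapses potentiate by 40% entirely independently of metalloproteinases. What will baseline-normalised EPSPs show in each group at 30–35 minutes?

Let's follow the EPSP from the stimulating electrode to the final ratio. We excite layer IV axons, they release glutamate, and the resulting depolarisation travels along the layer II/III dendrite to our pipette. Some charge leaks away en route, but roughly the same fraction is lost before and after pairing, so it cancels when we divide by baseline. Could FN-439 change release or the postsynaptic response? A steady change would also cancel. To mislead us, the drug would have to keep shifting transmission after baseline, and mimicking or erasing the potentiation would take a drift of tens of percent. With 15 minutes of pre-exposure, continued application and a stable baseline, that is unlikely.

Next we pair. Glutamate is still bound to NMDA receptors when the spike arrives 10 ms later, so calcium enters with the right timing for potentiation. Assuming whole-cell recording, we could be losing the necessary signalling components into the pipette, but a 7-minute baseline is short enough that substantial washout is unlikely if we start promptly after break-in. It would also affect both interleaved groups alike.

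Now we follow the strengthened response out to 30–35 minutes. The inhibitor blocks metalloproteinases, which by our assumption contribute nothing. Could 180 μM act on something else? It would have to interfere substantially with NMDA receptors, spike backpropagation or downstream signalling, and nothing about this peptide hydroxamate or the setup gives us a particular reason to expect that. The added synaptic strength should therefore reach our numerator intact.

So we predict EPSPs of about 140% of baseline, or 1.4 when normalised, in both control and FN-439 cells at 30–35 minutes. Individual cells will scatter around that value, with no systematic difference between the groups.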